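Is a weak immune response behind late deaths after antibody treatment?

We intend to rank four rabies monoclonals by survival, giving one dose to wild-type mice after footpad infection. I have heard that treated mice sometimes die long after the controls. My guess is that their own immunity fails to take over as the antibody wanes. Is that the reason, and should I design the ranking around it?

Design for late deaths, but don't assume their cause. They do happen with some lyssaviruses: treated mice can look healthy before virus surges in the brain two to three weeks after dosing. Occasional deaths five to ten weeks after infection are known for one rabies strain, at least.

Your explanation is plausible but has not been demonstrated. There is an antibody that only delays death in mice lacking adaptive immunity, but that doesn't tell us why intact mice relapse. The virus might instead outlast or escape the antibody.

Some single doses give lasting survival, and experience differs from lab to lab, so find out what your four do. Give each an early-dosed and a later-dosed group, and track weight and signs to about day 100. Compare survival at the last control death with final survival, because a candidate that delays and one that cures can tie at the first count. In mice that decline late, brain viral RNA at levels like those of sick controls identifies delayed disease.

Rank the four on final survival within each dosing time.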